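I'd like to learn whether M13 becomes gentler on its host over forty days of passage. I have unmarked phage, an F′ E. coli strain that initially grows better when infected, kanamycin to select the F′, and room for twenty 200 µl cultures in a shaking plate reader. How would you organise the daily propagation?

Start from the fact that nothing obliges your cells to keep the thing you're studying. An independently replicating passenger can be missed at division, and over hundreds of generations inheritance alone may not hold it in a population.

Kanamycin protects only the F′. With simple dilution, M13 can be gone from most wells within twenty days despite its early benefit, probably because older infections give rise to phage-free daughters. Those wells can go on growing fast, so an absent phage would look just like the gentle one you hope to find.

Supply about 1% susceptible cells every day. Grow uninfected ancestor overnight from the freezer and dilute it 1:100. Put 2 µl of that and 2 µl of yesterday's whole culture into 196 µl of medium, adjusting the dilution if the undiluted densities differ. Supplement uninfected controls too, and report that your regime includes horizontal transmission.

Every five days, spot 2 µl of each filtrate on a soft overlay of ancestor, and use PCR wherever no spot appears. Call a phage gentler only after recovering it and measuring its effect on the ancestor.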